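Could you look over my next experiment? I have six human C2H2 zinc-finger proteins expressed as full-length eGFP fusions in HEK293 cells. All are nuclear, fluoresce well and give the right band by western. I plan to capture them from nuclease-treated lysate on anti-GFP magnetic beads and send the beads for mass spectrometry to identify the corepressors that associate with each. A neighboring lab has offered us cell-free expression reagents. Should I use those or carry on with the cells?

Carry on with the cells. The worry about lysate applies when zinc-finger proteins are used to select DNA motifs by SELEX. There, wheat germ extract succeeds roughly three times as often, and a bright, intact fusion can still give nothing. Your readout is the set of human proteins attached to the bait. Those partners are present in your cells and would be missing from a plant or bacterial extract.

Grow at least three independent cultures per bait, with nuclear eGFP alone as a control. Lyse gently, keep the samples cold, and include protease inhibitors. Leave out EDTA, which can strip zinc from the fingers and inhibit the nuclease. Keep the nuclease treatment, since it reduces associations bridged by DNA or RNA.

Capture from equal amounts of lysate, wash all samples identically, and blot a small portion to confirm that you recovered the bait. After mass spectrometry, retain proteins that are consistently enriched over the control. Confirm the main candidates by reciprocal immunoprecipitation, ideally at endogenous expression levels.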